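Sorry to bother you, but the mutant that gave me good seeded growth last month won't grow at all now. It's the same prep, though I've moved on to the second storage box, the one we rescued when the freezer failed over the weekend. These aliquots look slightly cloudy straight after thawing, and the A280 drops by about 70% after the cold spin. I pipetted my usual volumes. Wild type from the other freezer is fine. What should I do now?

The freezer failure almost certainly denatured that box. With 70% of the protein pelleting, your usual volumes give only about 30% of the intended concentration, probably too little for growth.

Use any aliquots that escaped the thaw, or make a fresh prep. I wouldn't trust the rescued material for kinetics, because even the soluble fraction may be damaged.

If it's irreplaceable, pool a few aliquots, spin cold, remeasure and test on seeds at last month's actual concentration, alongside wild type. If it grows and you have enough, a polymerization and depolymerization cycle will select active protein for preliminary work. Otherwise, discard it.

Flag everything else rescued from that freezer, and split the new prep between two freezers or store it in liquid nitrogen.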